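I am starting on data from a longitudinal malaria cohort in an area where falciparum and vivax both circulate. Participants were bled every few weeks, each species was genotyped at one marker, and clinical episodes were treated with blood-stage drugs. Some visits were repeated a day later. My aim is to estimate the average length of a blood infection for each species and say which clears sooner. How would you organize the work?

Organize it around the fact that the two estimates will not be equally trustworthy. Vivax relapses can share the genotype already seen, so a single 90-day infection can be fitted as three 30-day episodes. Models tend to favor that reading, which lowers both duration and time to relapse. Informative priors and narrow intervals do not rule this out.

Begin with detectability. Base its prior on your repeated visits, using roughly 0.7 for falciparum and 0.5 for vivax as starting points.

Next, specify genotype-specific acquisition rates and Weibull durations whose scale is d/Γ(1+1/k), where d is the mean and k the shape. Vivax also needs rates of relapse and liver clearance. Use MCMC to estimate these jointly with detectability and the start and end of each infection, allowing for treatment and prophylaxis.

Then comes the decisive work. For each species, simulate your own design across durations, shapes, detectabilities and, for vivax, relapse rates. Include means several times the fitted one. Analyze each dataset under the original priors and plot what comes out against what went in. Keep as plausible every input that gives an output like yours. Expect falciparum to be recovered reasonably, except with poor detection or small k. Seasonal or uneven exposure is a lesser worry.

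Afterward, examine the lengths of positive runs, remove relapses from the vivax model, and thin the data to alternate visits. Scattered single positives with a similarly short relapse-free estimate point toward truly brief infections, although imperfect detection also scatters positives.

Finally, unless long durations were recovered, write that vivax infections probably remain detectable for at least the estimated time on average, and possibly much longer. Flag relapse frequency as probably inflated and classify recurrences probabilistically. These estimates alone cannot show that vivax clears sooner.

The bias has been shown for only one model family and may partly reflect misspecification, which is why your own simulations matter.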